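An empty guide search in prime editing seems to mean that no suitable guide exists. But the usual search looks only beside the DNA-nicking enzyme's favourite recognition motif. The enzyme also reads a second motif weakly, and limited evidence suggests that this can suffice. Make the strongest behaviour compulsory, and you lose candidates that work.

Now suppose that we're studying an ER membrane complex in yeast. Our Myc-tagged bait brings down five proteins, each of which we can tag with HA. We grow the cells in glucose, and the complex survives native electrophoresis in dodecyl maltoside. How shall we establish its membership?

We're about to write another admission rule, and whoever falls short of its ideal will disappear. Our favourite motif would be recovery in both directions. Yet in trypanosomes, true subunits can co-precipitate only one way, possibly because they detach during capture. If yeast behaves similarly, we'd describe too small a complex. Other labs' findings vary, so test both directions and see.

Begin with native gels, and accept whatever reproducibly travels with the bait and specifically co-precipitates either way. A failed return pull-down excludes nothing. Include untagged cells, because anti-HA itself can produce a large band resembling a complex. And if a candidate has no native band? Detergent may have removed it while sparing the rest, so work down a dilution series before retagging or dropping it.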